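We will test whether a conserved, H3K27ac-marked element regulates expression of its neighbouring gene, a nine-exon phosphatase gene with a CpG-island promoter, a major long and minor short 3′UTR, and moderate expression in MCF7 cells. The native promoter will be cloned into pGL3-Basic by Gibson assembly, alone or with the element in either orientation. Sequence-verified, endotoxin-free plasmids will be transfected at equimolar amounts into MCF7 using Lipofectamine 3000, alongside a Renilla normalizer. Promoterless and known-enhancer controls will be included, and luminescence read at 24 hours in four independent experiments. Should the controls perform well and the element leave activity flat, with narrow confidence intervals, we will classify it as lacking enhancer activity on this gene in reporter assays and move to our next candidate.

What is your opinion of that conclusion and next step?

A flat luciferase signal shows that the element did not change protein output from the particular transcript built into the plasmid. The issue is whether that transcript could reveal the ways this gene might be regulated.

Failed transfection or an insensitive assay would be exposed by the known enhancer and Renilla signal. Promoter incompatibility is largely answered by using the native promoter, and both orientations are covered. Plasmids lack normal chromatin and genomic distance, but restricting the conclusion to reporter assays acknowledges that. A CpG-island promoter might leave little room for stimulation, although moderate endogenous expression gives no particular reason to expect saturation.

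The two 3′UTRs raise a more specific concern. They suggest alternative polyadenylation, with a relatively weak proximal site that most transcripts read through. Cleavage is coupled to transcription, so an enhancer could alter the recruitment of processing factors or polymerase behaviour, increasing use of that site without increasing initiation. However, pGL3-Basic ends its transcript with the strong SV40 late polyadenylation signal. Where cleavage is already efficient, improving it adds almost no luciferase. An element that controls the balance of isoforms could therefore give a precisely flat result while a conventional enhancer control performs perfectly.

Before moving on, one addition is warranted: replace the SV40 signal with the gene's proximal polyadenylation site and its flanking sequences, then compare the native promoter with and without the element alongside the original constructs. Stimulation seen only with the proximal site would point to an effect on 3′ end processing, whereas another flat result would reasonably justify turning to the next candidate. Until then, the supported reading is only that no transcriptional enhancement was detected with the SV40 signal. The blind spot follows fairly confidently from the vector's design, although whether this element acts through it remains quite uncertain.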